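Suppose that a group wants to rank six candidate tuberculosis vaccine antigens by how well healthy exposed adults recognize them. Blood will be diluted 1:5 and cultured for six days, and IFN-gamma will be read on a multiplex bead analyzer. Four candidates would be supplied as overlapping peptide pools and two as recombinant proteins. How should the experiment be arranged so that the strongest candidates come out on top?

Each reading reflects both donor recognition and how well the antigen's format stimulates that culture. Readings therefore rank recognition only when format effects are comparable. For ESAT-6 and CFP-10 in 7-day, 1:10 blood, they aren't: peptides that work overnight usually yield little IFN-gamma, and proteins far more. Other antigens and conditions remain unsettled, and labs' results differ, so check a known antigen in both formats using known responders and unexposed donors. Start with all six candidates as proteins at 5 µg/mL, with an endotoxin-matched irrelevant protein, and rank within that format.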